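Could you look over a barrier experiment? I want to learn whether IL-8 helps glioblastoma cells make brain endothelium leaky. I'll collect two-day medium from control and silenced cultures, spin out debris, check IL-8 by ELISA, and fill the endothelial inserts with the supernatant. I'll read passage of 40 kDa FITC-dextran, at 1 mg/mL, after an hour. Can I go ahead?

You are removing one ingredient from a powerful mixture and testing it only at its strongest. When there is more than enough stimulus to produce an outcome, a substantial subtraction can leave that outcome untouched.

Fly geneticists face this with males that refuse females of another species. A genetic change can shift their preference yet leave refusal absolute, probably because several cues each discourage courtship, and the shift appears only with milder, hybrid females.

Your supernatant is the extreme stimulus, and leakage the stubborn outcome. Both sets of inserts could leak equally, persuading you that IL-8 does nothing to the barrier.

Glioblastoma medium really can be too potent to reveal a good knockdown, probably because remaining IL-8 and redundant factors saturate the response. Please add a pilot with control medium undiluted and at 1:5, 1:20, 1:50 and 1:100, continuing until leakage declines. Use the dextran assay itself, because each readout needs its own curve. Pick a point just below maximal leakage and well clear of baseline, with 1:20 as your first guess. Then dilute control and knockdown supernatants identically in warm serum-free medium and run your comparison.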